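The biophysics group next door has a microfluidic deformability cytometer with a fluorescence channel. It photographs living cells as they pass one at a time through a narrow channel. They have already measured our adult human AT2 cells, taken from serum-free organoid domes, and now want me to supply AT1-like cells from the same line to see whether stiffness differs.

That channel needs undamaged single cells, since clumps block it and injury alters mechanics. Conventional differentiation, which combines LATS inhibition with removal of Wnt activators and growth factors, can yield unhealthy adult organoids that resist clean separation. I will therefore keep the expansion medium whole and add only the inhibitor, which suffices to induce AGER. After seven days I will allow up to thirty minutes of TrypLE, inspecting every four. Fluorescence must distinguish the mostly transitional AGER-positive cells from remaining AT2 cells. Better survival is unquantified, so I will check recovery and labeling on spare domes.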